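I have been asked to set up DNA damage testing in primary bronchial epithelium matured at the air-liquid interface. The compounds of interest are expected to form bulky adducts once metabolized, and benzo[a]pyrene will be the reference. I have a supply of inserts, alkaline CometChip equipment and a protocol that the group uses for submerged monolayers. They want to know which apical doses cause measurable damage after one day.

What stands out is that this tissue is differentiated, while the protocol was built for monolayers. I need hydroxyurea (HU) and cytarabine (AraC) to stall excision repair and make adducts visible as breaks. But the customary 1 mM and 10 µM will raise damage in differentiated controls and crowd out the response. It is tempting to think that slowly dividing tissue needs more inhibitor. It actually tolerates less, for unknown reasons.

My starting point is therefore 0.25 mM HU with 2.5 µM AraC, in the basal medium for the full 24 hours. Support for that figure is thin, so I will bracket it with 0, 0.125, 0.5 and 1 mM HU, holding the molar ratio at 100:1.

At every level, I will rinse off mucus and apply vehicle or benzo[a]pyrene in buffered saline with 0.5% DMSO. Concentration times volume divided by area gives surface dose, so 7.5 µg/mL × 0.025 mL ÷ 0.33 cm² supplies the 0.57 µg/cm² I want. Much less might show nothing.

To recover cells, I will scrape, digest in 0.025% trypsin plus 0.75 mg/mL collagenase for 10 minutes at 37°C, and add trypsin inhibitor. Dispersing, diluting and loading the 40 µm wells must be quick, because waiting at room temperature adds background.

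Using each insert's median tail DNA, I will pick a pair that separates benzo[a]pyrene from vehicle, rejecting any that is toxic or drives controls past 20–30%. Then I can cover about 0.04–1.14 µg/cm² with and without inhibitors, giving each arm its own vehicle.

I also need CYP1A1 induction to show metabolic competence, and barrier resistance and apical lactate dehydrogenase to catch toxicity, particularly at the top dose. Ethyl methanesulfonate responds either way, so it cannot prove the inhibitors worked. Dependence on them points to excision repair without naming the adduct. Changing donor, tissue, medium or timing means another pilot.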